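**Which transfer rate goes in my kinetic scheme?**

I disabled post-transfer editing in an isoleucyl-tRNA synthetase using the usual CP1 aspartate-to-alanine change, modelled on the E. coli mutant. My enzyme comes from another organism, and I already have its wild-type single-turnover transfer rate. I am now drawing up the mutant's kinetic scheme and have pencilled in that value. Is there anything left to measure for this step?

**Best answer**

Yes, you need the mutant's own transfer rate. Although the two active sites are far apart, that change can slow synthesis severalfold. Transfer is spared in the E. coli enzyme, but you cannot count on that elsewhere.

Budget for about a third of the wild-type rate if yours is a eukaryote-like bacterial enzyme. Otherwise, allow anything from no change to fivefold slower. Slower transfer is established for just one orthologue, so let a pilot decide.

Preform the adenylate on the enzyme, add limiting labelled tRNA, and stop reactions at three and forty wild-type half-lives (t½ = 0.693/k). The early-to-late product ratio after background subtraction, f, will be near 0.88 for unchanged transfer and 0.5 for a threefold drop. Estimate k = −ln(1 − f)/t using the early time, then sample at 0.25, 0.5, 1, 2 and 4 mutant half-lives. Fit a single exponential, checking that it plateaus and that twice the enzyme gives the same k.

A steady-state charging assay cannot replace this, because product release may limit turnover.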